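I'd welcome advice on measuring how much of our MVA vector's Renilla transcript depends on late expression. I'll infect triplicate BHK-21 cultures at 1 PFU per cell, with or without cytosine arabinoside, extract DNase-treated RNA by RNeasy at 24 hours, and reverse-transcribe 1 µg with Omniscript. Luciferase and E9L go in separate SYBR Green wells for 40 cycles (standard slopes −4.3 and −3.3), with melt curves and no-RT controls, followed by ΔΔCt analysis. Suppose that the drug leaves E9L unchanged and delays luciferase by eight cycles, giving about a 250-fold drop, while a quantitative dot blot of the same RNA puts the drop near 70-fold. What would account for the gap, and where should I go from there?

The 250-fold figure assumes that luciferase product doubles every cycle, since 2 to the eighth power is 256. The standard curves test that assumption. Amplification per cycle equals 10^(−1/slope), giving about 2.01 for E9L but only 1.71 for luciferase.

To explain the gap, this shortfall must produce roughly a 3.5-fold error, and it does: 1.71 to the eighth power is about 73, essentially the dot blot value. Normalisation cannot cancel the error, because E9L does not shift and so contributes a factor of one.

Background hybridisation could compress the dot blot ratio, but that would require background above twice the true residual signal, and the efficiency correction leaves no discrepancy for it to explain.

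The gap therefore comes from applying ΔΔCt to a 71% efficient assay. The drop is about 70-fold, meaning that roughly 98.6% of the transcript at 24 hours depends on DNA replication, which covers both intermediate and late expression. The existing data should be reanalysed with the Pfaffl method or directly from the standard curves, checking that both conditions fall within their linear range. For future runs, the luciferase primers should be optimised or redesigned to give a slope near −3.3 on a cDNA dilution series.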